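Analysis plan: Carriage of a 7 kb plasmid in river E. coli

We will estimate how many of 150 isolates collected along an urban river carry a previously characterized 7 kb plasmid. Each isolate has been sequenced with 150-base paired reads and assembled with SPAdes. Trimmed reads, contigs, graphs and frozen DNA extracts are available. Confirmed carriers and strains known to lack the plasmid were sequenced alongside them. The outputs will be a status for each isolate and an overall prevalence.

Initial screen. We will search the assemblies for the plasmid, but no negative call will rest on that search. Standard assembly can eliminate a plasmid for which the reads are entirely adequate. Because contigs and final graphs undergo the same simplification, both can be blank for a true carrier. Such losses are probably uncommon overall, but their frequency for this plasmid is unknown.

Deciding analysis. Every apparent negative will go to read mapping, regardless of its depth or how readily the plasmid assembled in other isolates. The reference will combine the plasmid with that isolate's assembly, allowing shared sequence to be flagged as ambiguous. We will compute breadth (covered plasmid bases / plasmid length) and relative depth (median plasmid depth / median chromosomal depth).

Calling rules. The accuracy of this mapping approach has not been established, so we will check it on our controls and fix thresholds from them first. Near-complete breadth at carrier-like depth will count as presence. Coverage restricted to mobile elements will not. Very low relative depth will be treated as ambiguous, since either contamination or carriage by a minority of cells could produce it.

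Follow-up. We will reassemble apparent negatives with plasmidSPAdes and repeat the search, starting with those positive by mapping. Alternative assemblers or k-mer settings may also be tried. Failed recovery will not count as absence, because plasmidSPAdes misses plasmids at chromosome-like coverage. Ambiguous isolates will be tested by PCR on the extract that was sequenced.

Reporting. Prevalence will be the number of carriers established by any of these routes, divided by 150. Isolates with sufficient depth and no plasmid-specific coverage will be listed as "not detected in the reads", which leaves open loss during culture, extraction or library preparation. Any that cannot be checked will be listed as "not detected in the assembly", and prevalence will then be stated as a minimum.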